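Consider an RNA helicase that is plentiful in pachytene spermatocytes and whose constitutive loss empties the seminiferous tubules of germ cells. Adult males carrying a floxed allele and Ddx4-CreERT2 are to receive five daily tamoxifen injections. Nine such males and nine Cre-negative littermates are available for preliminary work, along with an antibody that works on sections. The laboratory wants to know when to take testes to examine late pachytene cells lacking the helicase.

Divide these animals among days 0, 2 and 4 after the final dose, injecting the littermates too. Add days 6 and 8 if more mice become available.

The helicase's abundance invites a long wait, yet it may vanish from nondividing cells in days. The empty tubules of the constitutive mutant warn that depleted cells may not last. Should they die with no replacements arriving, the helicase-negative share will crest early and then decline as undeleted cells predominate.

Two measurements locate that brief opportunity. First, count late pachytene cells per tubule cross-section, using peanut agglutinin for staging and SYCP3 with H1t for identification. Second, score the proportion lacking helicase staining. Their product is the usable yield. A whole-testis blot cannot substitute, because its band fades both when cells lose protein and when the testis loses cells.

Adopt the first day that combines a negative majority with nearly normal counts, and stain every subsequent mouse to verify depletion. Timing is poorly established across genes, so sample later if the cells persist and staining is still fading.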